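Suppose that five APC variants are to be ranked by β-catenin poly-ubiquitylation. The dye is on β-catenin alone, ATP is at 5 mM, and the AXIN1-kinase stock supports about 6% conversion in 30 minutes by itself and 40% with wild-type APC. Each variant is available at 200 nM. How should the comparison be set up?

Free ubiquitin chains might seem a source of false signal, but they carry no dye.

A subtler matter is that an accelerator is being judged in a process that also runs without it. If little help brings output near its limit, defects disappear, much as yeast with impaired splicing still grow on a little correctly spliced product. Concentrated, fully active AXIN1 complex hides differences among APC variants in this way. That requires a high baseline or exhausted substrate, however, and here wild type stimulates more than sixfold with most substrate left over.

Use the ordinary 30-minute reaction, with no GSK3 inhibitor. Run all variants beside wild type and no APC in three independent experiments, and divide each variant's increase over baseline by the wild-type increase.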